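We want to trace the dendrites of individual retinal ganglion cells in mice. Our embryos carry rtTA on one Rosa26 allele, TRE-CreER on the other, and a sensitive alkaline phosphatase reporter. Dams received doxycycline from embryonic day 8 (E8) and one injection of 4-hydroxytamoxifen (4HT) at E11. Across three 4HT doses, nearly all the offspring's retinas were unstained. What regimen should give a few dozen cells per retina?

A cell recombines only if its Tet promoter remains inducible, doxycycline drives CreER production, and 4HT activates that CreER. Roughly, then:

Labeled cells = precursors × inducible fraction × recombination probability × ganglion cells per precursor.

Raising 4HT increases only the recombination probability. The inducible fraction shrinks while the promoter sits idle, probably through epigenetic silencing, although that mechanism is inferred. With doxycycline starting after about E5, this fraction is apparently near zero, so every dose looks blank. Starting at conception preserves it but allows recombination without 4HT. The useful start lies between, at E2–E4.

1. Count from the plug and begin doxycycline at E3. A reasonable, unoptimized pilot is 1 mg/mL in water through E12.
2. Keep that schedule fixed and titrate the E11 injection.
3. Include doxycycline-only litters for background, and positive controls given doxycycline from conception plus 4HT.
4. Choose the dose giving the most retinas with 1–50 traceable cells.
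5. For N usable retinas and a usable fraction p, collect at least N/p across several litters. Expect about a third to be blank.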